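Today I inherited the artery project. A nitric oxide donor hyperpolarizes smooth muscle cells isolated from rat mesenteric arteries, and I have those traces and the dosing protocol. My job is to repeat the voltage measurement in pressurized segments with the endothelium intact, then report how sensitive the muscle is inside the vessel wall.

Endothelium makes nitric oxide itself, so a weak response could mean that the muscle's response is already saturated. I would mistake that for insensitivity. I'll incubate segments in either L-NAME, to block synthesis, or vehicle for equally long, then give the original donor dose and compare voltage changes, after minus before. If inhibition restores hyperpolarization toward the isolated-cell value, that supports saturation. If it doesn't, I'll verify the block before blaming electrical coupling. I'm borrowing from slim evidence in snail neurons, so these vessels need their own test.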